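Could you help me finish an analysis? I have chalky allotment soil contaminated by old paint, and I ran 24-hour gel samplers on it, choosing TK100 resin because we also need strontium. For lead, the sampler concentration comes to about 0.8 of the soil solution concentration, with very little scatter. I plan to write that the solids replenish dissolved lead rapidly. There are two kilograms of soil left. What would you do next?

Repeat the deployment with Chelex and TK100 under identical conditions, and base your lead conclusion on Chelex. TK100 sheds protons, which probably liberate sorbed lead and can raise the ratio about three to ten times. Neither chalk nor a ratio below 1 guarantees protection.

Calculate R = cDGT/csolution, the sampler concentration over the soil solution concentration, for each resin. A Chelex value around 0.2 would mean limited replenishment, reversing your conclusion. Until then, call 0.8 an upper bound, and avoid any fixed correction, since the excess varies between soils. Keep your TK100 strontium results.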